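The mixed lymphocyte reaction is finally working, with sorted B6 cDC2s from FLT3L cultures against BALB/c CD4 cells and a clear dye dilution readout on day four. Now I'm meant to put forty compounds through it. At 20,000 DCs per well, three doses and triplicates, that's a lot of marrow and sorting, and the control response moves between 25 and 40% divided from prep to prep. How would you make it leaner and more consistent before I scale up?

I'd screen all forty at one dose in duplicate, then run dose responses on the hits. First titrate DCs from 20,000 down to 2,500 against 100,000 T cells, and pick a point below the plateau. If 5,000 works, you need about 500,000 DCs including controls, rather than over seven million. Keep two doses if potency is unknown.

For consistency, freeze pooled marrow and one large batch of CD4 cells, and fix the serum lot, FLT3L lot and harvest day. Before titrating, check your cDC2 gate for CD115+ CX3CR1+ precursors, which can fill half of it and prime poorly. Sorting the double negatives may steady the response with fewer DCs. Your 25 to 40% spread is ordinary, so normalise to six vehicle wells per plate, include CTLA4-Ig as an inhibition control, and repeat on a second prep.

If you want DC effects, pretreat and wash before adding T cells. Check DC viability too, since toxicity will look like suppression.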